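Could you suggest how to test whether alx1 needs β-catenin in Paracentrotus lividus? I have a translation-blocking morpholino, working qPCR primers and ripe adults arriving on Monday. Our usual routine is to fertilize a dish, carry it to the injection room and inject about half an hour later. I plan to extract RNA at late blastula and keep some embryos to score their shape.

Most people would inject zygotes and take animalization as proof of knockdown. Here that would make alx1 look independent. Morpholinos spare existing protein, and in this species about 20 minutes of β-catenin translation after fertilization activates skeletogenic genes to roughly control qPCR levels, even in embryos that become animalized.

Inject unfertilized eggs, then add sperm. At about 10 hours, compare them with uninjected siblings and siblings injected on your usual schedule. Expect to lose alx1 only after egg injection, meaning that it needs β-catenin but brief production suffices.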